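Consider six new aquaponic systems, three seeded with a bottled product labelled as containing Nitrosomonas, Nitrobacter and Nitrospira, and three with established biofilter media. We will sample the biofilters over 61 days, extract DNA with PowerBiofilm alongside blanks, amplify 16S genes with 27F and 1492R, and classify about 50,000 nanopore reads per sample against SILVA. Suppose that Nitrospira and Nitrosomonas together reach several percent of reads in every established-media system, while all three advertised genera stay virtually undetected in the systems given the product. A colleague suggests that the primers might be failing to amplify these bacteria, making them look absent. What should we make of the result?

I'll follow a nitrifier from its arrival to the sequencer. On established media, it arrives attached, sheltered in biofilm and already active. From a bottle, it arrives after a long spell without food and must recover, attach and divide, perhaps once a day, before being carried elsewhere. It could easily fail to settle. Once sampled, though, either cell meets the same beads, lysis solution and primers, and its DNA is recoverable whether it was active or dormant. I see no reason for extraction to miss the newcomer while opening its relatives inside mature biofilm.

Could the primers then pass it over? Mismatches to 27F and 1492R do disadvantage some bacteria. But these same primers have just recovered Nitrospira and Nitrosomonas at several percent from every established-media system, which also shows that the classifier recognizes them. The bottled strains could differ, but 3% of 50,000 reads is 1,500, so reducing a comparable population to a handful would take a bias of several hundredfold. That would have to affect the product's strains across separate lineages, at highly conserved sites, while sparing their relatives. I find that very unlikely. Nitrobacter lacks the same internal positive control, but it is an alphaproteobacterium that these primers ordinarily amplify.

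I would read the result as a real difference: the advertised genera did not establish at appreciable relative abundance on the sampled product-seeded biofilters within 61 days, whereas established media supported Nitrospira and Nitrosomonas. Primer failure is not a credible explanation. I can't tell whether the cells were scarce in the bottle, dead or poor colonizers, and other organisms could still be nitrifying. Sequencing the product and testing its ammonia and nitrite oxidation would help explain why it did not take.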